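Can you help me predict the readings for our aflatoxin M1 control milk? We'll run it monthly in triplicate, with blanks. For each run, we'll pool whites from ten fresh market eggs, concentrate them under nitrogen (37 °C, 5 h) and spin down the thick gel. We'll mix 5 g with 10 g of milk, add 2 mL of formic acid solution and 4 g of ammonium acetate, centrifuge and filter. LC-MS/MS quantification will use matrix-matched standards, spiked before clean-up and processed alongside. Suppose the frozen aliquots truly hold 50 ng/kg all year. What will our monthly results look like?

If I imagine a year of wrong results with clean blanks and good calibration lines, I first suspect the egg white, since it is a new biological reagent every month. Its water content, pH and protein binding could change how much aflatoxin M1 reaches the filtrate and how strongly the signal is suppressed. But the standards are spiked before clean-up and pass through the same pooled gel, so a month with 20% lower recovery lowers standards and controls together. Any aflatoxin contributed by the eggs should be very low, and would appear in the processed blanks and calibration intercept.

What those standards cannot see is a difference between fresh spike and toxin that has sat in frozen milk. Aflatoxin M1 associates with casein, so I could get a low result if the stored toxin were preferentially lost with the curd. That binding is noncovalent and reversible, though, and the spike meets the same proteins before precipitation. A meaningful bias would need a sizeable fraction that does not exchange, which seems unlikely with fully thawed, well-mixed aliquots.

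The other blind spot is the calibration stock. If it lost 10% of its strength, the curve would still look excellent while the control read about 56 ng/kg. That is possible with light exposure or poor storage, but a properly stored, in-date stock should hold, and nothing in this procedure makes deterioration more likely.

I therefore expect your monthly means to sit near 50 ng/kg, with no trend or systematic shifts between egg batches. As a rough estimate, assuming this level is comfortably above your quantification limit, most should fall between 45 and 55 ng/kg, with individual replicates scattering somewhat more. Raw peak areas may move noticeably from month to month, but the calculated concentrations should stay steady.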